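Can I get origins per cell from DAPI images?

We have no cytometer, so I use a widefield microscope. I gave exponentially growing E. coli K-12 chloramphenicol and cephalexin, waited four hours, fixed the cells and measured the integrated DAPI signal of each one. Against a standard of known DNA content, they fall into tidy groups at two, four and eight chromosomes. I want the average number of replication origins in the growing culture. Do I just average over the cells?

The detail that matters is the chloramphenicol. Final chromosome number equals the starting origin number only if initiation and division stop promptly and every fork finishes. Chloramphenicol stops translation almost immediately, but it lets initiation go on for longer than rifampicin does. A cell with four origins that was nearly ready to fire can therefore end up in your eight-chromosome group. Those extra rounds finish too, so the groups look tidy, and waiting longer won't help.

Your average could be roughly a quarter too high. Call it "chromosomes per cell after chloramphenicol runout". If division was blocked and replication finished, it is an upper bound on origins at drug addition.

For a reportable count, repeat the experiment:

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together to an exponential culture.
2. Incubate for about four hours. In new conditions, take successive samples until the distribution stops changing.
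3. Fix, stain and image as before. Subtract background and convert each whole cell's signal to chromosomes using your standard.
4. Confirm that the groups are discrete. If unsure, check by qPCR that the origin-to-terminus ratio is near one. Both checks show only that forks finished.
5. Calculate Σ n·f(n), where f(n) is the fraction of cells with n chromosomes.

Results differ between labs, and the size of the excess is poorly established, so don't apply a fixed correction to your old images. Check it by giving half of the new culture chloramphenicol (200 µg/ml) plus cephalexin. Divide that mean by the rifampicin mean, and look for cells shifted into brighter groups.

Rifampicin is the better reference, though it is not proven to act instantly. It can also fail when the initiator DnaA is hyperactive or strongly overproduced. In that case, use origin-to-terminus ratios from untreated cells, which describe replication without giving origins per cell.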